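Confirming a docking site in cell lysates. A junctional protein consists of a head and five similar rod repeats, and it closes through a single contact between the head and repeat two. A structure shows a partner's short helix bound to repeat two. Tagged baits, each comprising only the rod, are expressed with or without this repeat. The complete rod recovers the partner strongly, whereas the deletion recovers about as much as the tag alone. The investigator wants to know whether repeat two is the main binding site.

A deletion can mislead when the starting protein is mostly closed and the mutation uncovers other sites. Recovery may then rise above wild-type even though a real site has gone. Here, however, both baits lack the head. Neither can form the closing contact, so deleting repeat two cannot release it. The ordinary interpretation applies, and reduced recovery indicates the loss of a binding site.

Quantify the result in the usual way. Confirm that both baits are soluble and intact and that the lysates contain similar amounts of partner. Divide recovered partner by captured bait in at least three independent experiments, showing the tag-only control alongside. To connect the result to the structure, check that isolated repeat two binds and that replacing the helix's most buried hydrophobic residues with alanine prevents binding.

A reproducible fall to background supports repeat two as the main site in the rod. The other repeats were already free of the head and contribute little detectable binding under these conditions. No activating mutation or search for hidden sites is needed.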